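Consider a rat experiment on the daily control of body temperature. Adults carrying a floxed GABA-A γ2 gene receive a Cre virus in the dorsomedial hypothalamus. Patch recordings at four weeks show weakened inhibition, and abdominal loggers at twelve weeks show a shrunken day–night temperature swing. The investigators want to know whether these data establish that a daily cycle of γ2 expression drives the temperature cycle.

As a rough model, write the region's output as O = N × r, where N is the number of living neurons and r is their mean activity. Temperature depends on O, whereas patching informs us only about r in survivors. Reading the late phenotype as altered signaling therefore assumes that N stayed constant.

Sustained disinhibition can break that assumption. In the mouse paraventricular hypothalamus, adult γ2 deletion can look clean at four weeks and kill cells by eight to twelve. That evidence is largely qualitative and comes from one nucleus, so N must be measured in these rats. The procedure follows.

1. A fall in N acts as a lesion. Use the region's known lesion effects to predict its direction.

2. Early recordings cannot reveal late N, which makes histology the decisive step. At four, eight and twelve weeks, stain for cleaved caspase-3 and count neurons independently of the viral reporter. Include Cre-injected wild types, since the vector might also lower N.

3. A cause precedes its effect. Log temperature from baseline and compare its change with the onset of degeneration. Once N falls, the phenotype cannot be assigned specifically to r.

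4. Testing a rhythm requires removing variation while preserving N and average inhibition. Combine the floxed gene with a Cre-activated constitutive copy, such as a Rosa26 lox-stop-lox knock-in. Inject in adulthood, because development may compensate.

5. Verify each premise. Protein must be constant and near normal at four times of day, inhibitory currents must persist without a day–night difference, and neurons must survive through the endpoint.

6. Finally, r has both a mean and a response to input. Clamp it low with Kir2.1 and high with NaChBac, check survival in each, and compare c-Fos before and after a relevant stimulus. If opposite clamps abolish the response and yield the same phenotype, responsiveness is implicated.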